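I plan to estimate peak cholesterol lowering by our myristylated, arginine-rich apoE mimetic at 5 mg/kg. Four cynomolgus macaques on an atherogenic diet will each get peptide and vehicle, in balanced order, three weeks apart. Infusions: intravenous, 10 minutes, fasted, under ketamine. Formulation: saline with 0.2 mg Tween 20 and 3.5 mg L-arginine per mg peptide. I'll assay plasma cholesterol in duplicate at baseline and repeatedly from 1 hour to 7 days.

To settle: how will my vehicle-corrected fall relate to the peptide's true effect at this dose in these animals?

The ingredient I would think about first is the free arginine. Your peptide uses its arginine-rich domain to bring lipoproteins to hepatic heparan sulfate and receptors, so the free amino acid could in principle compete. The vehicle arm would not correct for that, because the interference would only appear with peptide present. However, you are giving 17.5 mg/kg, or about 100 µmol/kg, which should raise plasma arginine by roughly a few hundred micromolar, perhaps briefly approaching a millimolar. A single amino acid competes very poorly with clustered charges displayed on a lipoprotein, especially against about 150 mM background salt. Meaningful displacement would probably need tens of millimolar or more, and the excess arginine will largely clear within hours.

Tween 20 also deserves a look, since surfactants can disturb lipoprotein clearance. Your dose is only 1 mg/kg, though, whereas classic detergent hyperlipidaemia involves hundreds of milligrams per kilogram. Any small independent effect will be shared by the vehicle arm, as will the effects of fasting, ketamine and blood sampling.

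The remaining question is timing. Clearance could start within minutes, but you would only miss much of the peak if cholesterol also rebounded substantially before the first hour. Refilling a large plasma cholesterol pool takes many hours to days, so repeated sampling from one hour should land close to the nadir. Three weeks should likewise be ample for recovery on a constant diet.

I would expect your vehicle-corrected fall to be a fair estimate of the peptide's true peak effect at 5 mg/kg in these animals, without appreciable masking or inflation by the formulation. Express each period relative to its own baseline, subtract the same animal's vehicle change at matching times, and take the peak from that curve. The design can go ahead as it stands.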